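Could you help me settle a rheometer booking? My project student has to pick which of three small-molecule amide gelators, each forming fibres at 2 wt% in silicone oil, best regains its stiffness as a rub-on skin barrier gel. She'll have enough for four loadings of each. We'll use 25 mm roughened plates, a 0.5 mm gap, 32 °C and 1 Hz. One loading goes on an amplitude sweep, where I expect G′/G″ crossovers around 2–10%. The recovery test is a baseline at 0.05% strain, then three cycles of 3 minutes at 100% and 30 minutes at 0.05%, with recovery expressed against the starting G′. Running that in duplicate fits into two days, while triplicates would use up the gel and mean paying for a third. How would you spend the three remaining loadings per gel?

A third replicate would shrink the standard error by only about 18%. If I assume a scatter of ten percentage points between loadings, the error on a difference between gels falls from ten points to about eight. That would rarely change her choice, so I wouldn't buy a day for it.

Does the test break the gels? A strain of 100% is ten to fifty times the expected crossover, so they should yield, and roughened plates make slip less likely. The 0.05% probe is at least fortyfold below crossover and probably linear, which the sweep will show.

But yielding may be much gentler than rubbing. At 1 Hz, 100% strain peaks at about 6 per second, and the rim moves just 0.5 mm each way. A finger moving at an assumed 10 cm per second over a 0.1 mm film gives 1,000 per second. Even a tenfold slower rub far exceeds the test. The oscillation might only loosen junctions that readily reform, whereas rubbing could snap or align fibres, leaving recovery dependent on slow regrowth. Nothing here says the three gelators would rank the same under both treatments, and repeating the gentle one cannot tell me.

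The harsher test is closer to the intended use, so it deserves the replication. Each planned run takes 99 minutes, or about two hours allowing for loading and baseline. A single shear and recovery takes about one hour, so two can replace one planned run.

I would keep the two days and give each gel one loading on the existing protocol and two on a simulated rub: baseline, about 30 seconds of steady shear near 1,000 per second, then 30 minutes at 0.05%. She should watch the rim, because expelled gel would mimic poor recovery, and use a lower common rate if needed. I can't predict that the ranking will change, but I'm fairly confident that recovery after the rub is the better basis for her choice.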